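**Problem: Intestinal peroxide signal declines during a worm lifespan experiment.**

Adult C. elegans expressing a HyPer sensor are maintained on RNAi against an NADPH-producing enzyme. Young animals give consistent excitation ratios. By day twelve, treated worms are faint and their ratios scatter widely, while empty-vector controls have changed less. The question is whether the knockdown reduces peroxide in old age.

**Possible cause:** The sensor may have stopped working. Sustained interference with antioxidant metabolism can darken a sensor beyond the fading that comes with age, even in oxidatively stressed tissue. Dividing two channels near background then yields noise. The evidence is limited and comes from flies, so confirm it in your worms.

**Test:** At several ages, image each RNAi group beside equally treated worms lacking the sensor. This matters because gut autofluorescence increases with age and can pass for signal. Expose some animals from every group to peroxide, and check that the ratio rises and recovers after washout. Check pH separately, since it also affects many HyPer variants.

**Remedy:** Restrict comparisons to ages when every group exceeds background and responds. Old animals remain usable if they pass. State how many worms in each group were unmeasurable, and interpret their darkness as neither low nor high stress. For later ages, stain fixed siblings for 4-hydroxynonenal, normalized to a stable structural stain in the same intestinal region. Describe that result as lipid damage rather than peroxide concentration.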